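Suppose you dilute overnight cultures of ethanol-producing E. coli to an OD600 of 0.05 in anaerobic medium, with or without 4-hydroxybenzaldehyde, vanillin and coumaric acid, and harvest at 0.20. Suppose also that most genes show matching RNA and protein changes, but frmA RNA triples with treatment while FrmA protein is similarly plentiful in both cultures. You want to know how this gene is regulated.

**How much harvested biomass came from the inoculum?**
A quarter did (0.05/0.20). Most proteins persist until diluted, whereas transcripts last minutes.

**What could explain the mismatch?**
The leading explanation is that the control brought FrmA from its overnight, since untreated stationary cells express frmA more than treated ones. Less likely, FrmA tracks its transcript sluggishly with any inoculum.

**Should you conclude that translation is suppressed?**
No. Measure FrmA in both inocula and resample above OD600 0.25, past fivefold growth. Meanwhile, report induced RNA with no detectable protein difference after two doublings.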